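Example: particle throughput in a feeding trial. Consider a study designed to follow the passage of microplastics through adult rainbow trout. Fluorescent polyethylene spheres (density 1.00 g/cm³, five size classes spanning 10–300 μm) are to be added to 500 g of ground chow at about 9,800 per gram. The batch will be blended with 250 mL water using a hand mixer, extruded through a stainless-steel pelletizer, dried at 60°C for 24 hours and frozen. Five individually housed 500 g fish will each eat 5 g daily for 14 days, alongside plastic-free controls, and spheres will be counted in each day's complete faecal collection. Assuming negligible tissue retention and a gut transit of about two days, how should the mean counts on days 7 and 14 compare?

I begin with the daily input. Five grams at about 9,800 spheres per gram gives roughly 49,000 spheres per fish, assuming drying returns the feed to about its original moisture. The five fish need 350 g over 14 days, so one batch covers the trial.

Could clumping or uneven mixing make the doses differ between days? Polyethylene is hydrophobic, and small spheres can aggregate. However, blending into a wet mash and extruding it distributes the spheres and then fixes them in place. Each ration contains many pellets, and each daily mean covers 25 g of feed. Pure sampling variation on 49,000 spheres is only about 0.5%, and even clumps of a hundred would raise that to only roughly 5% per ration. A substantial difference between days would require gross segregation that also followed feeding order, which seems unlikely. I expect some scatter without a trend.

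I also consider whether preparation destroys the spheres. Drying at 60°C is well below polyethylene's melting range, and a hand mixer and pelletizer are unlikely to fragment many particles this small in soft mash. Any modest loss would affect the whole batch, lowering both days' counts equally.

With a transit time of about two days, output should rise over the first few days and then match intake. Some size classes may lag, but they would need to remain for nearly a week to leave day 7 appreciably below the plateau. With negligible retention, continued feeding builds no growing store to release later.

I therefore expect the mean counts on days 7 and 14 to be about equal, at roughly 49,000 spheres per fish per day, with controls near zero. Cumulative output keeps increasing, but daily output has already reached steady state.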